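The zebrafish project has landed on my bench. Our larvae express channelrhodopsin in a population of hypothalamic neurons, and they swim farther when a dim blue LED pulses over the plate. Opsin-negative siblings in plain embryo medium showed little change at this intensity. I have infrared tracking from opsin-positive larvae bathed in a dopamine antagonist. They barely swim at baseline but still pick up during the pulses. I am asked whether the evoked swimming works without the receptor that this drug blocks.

The larvae can see the LED, and the drug has plainly changed their state. It could also have changed their response to light. Siblings that ignore the pulses in plain medium might swim during them when drugged, and then a fully blocked optogenetic effect would appear to survive. The dark periods cannot settle this, because they contain no pulses to respond to.

For now, I can report only that swimming rose under the drug and that a nonspecific light response cannot be excluded. The essential missing group is opsin-negative siblings given the same drug and light.

First, I will run four conditions together: positive and negative larvae, each in vehicle and antagonist. I will mix them across plates and match age, soaking time, light power and previous exposure. All will get the same off, on, off sequence. Some additional drugged larvae can go without pulses to reveal drift.

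Second, I will calculate Δ for each larva as light-on minus baseline distance, in millimetres per minute. With baselines near zero, percentages would make trivial movements look enormous.

Third, I will compare the negative siblings' Δ under drug and vehicle. Pooling them could conceal a response that appears only with the drug.

Fourth, within each treatment I will estimate S = mean Δ(positive) − mean Δ(negative), with a confidence interval that accounts for plate and clutch.

Fifth, I will test attenuation using S(drug) − S(vehicle), the group × drug × phase interaction. A pilot will supply the variability I need to size the main run for that contrast.

Finally, I will claim survival only if S(drug) is reliably above zero. If both drugged groups speed up and the interval is wide, receptor dependence remains unresolved.

The evidence for this artefact comes from mice, with one drug, dose and setup, and the idea that flashes rouse sedated animals is untested. It may be large or absent in our fish. The drugged siblings will let me measure it.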